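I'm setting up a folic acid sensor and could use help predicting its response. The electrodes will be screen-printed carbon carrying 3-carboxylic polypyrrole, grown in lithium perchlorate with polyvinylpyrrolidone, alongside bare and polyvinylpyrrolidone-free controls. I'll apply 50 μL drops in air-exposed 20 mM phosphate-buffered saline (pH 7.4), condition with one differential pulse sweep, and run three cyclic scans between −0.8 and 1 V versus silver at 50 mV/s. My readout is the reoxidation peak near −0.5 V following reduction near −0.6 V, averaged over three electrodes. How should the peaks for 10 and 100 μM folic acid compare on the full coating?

The signal arises when the pterin ring of folic acid is reduced near −0.6 V and its dihydro product is reoxidised on the return sweep. Peak height therefore depends on how much folate reaches the electrode and how much product survives the roughly ten seconds between the two peaks.

Dissolved oxygen deserves consideration, because an air-exposed drop contains roughly 250 μM, exceeding either folate concentration. Its reduction can distort the cathodic wave, but it is effectively irreversible on carbon at neutral pH and gives no competing anodic peak near −0.5 V. That background should also be similar in both samples. Oxygen could consume some reduced folate chemically, but it would have to remove most of it within seconds to erase the response, while the negative sweep is itself depleting oxygen at the surface. A sloping baseline and some signal loss are more likely.

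Adsorption could also affect the ratio, since folate accumulates on electrode surfaces and sites can fill. Making the peaks equal would require near saturation at 10 μM and a negligible contribution from dissolved folate. With a rough polymer coating, short exposure and continued diffusion from the drop, partial compression is more plausible.

The 100 μM sample should therefore give a clearly larger reoxidation peak at about the same potential, roughly several times the 10 μM peak and approaching tenfold only if the response stays linear. Peaks should be measured against a local baseline, using the same scan number and contact time, with intermediate standards establishing the curvature.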